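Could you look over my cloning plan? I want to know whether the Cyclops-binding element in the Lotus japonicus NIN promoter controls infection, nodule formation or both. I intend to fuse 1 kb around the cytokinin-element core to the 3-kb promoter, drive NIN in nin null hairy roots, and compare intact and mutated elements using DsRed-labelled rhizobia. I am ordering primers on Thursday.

That design would probably make the element look essential for nodule formation, although nodules can form without it. The 1-kb region is barely sufficient, so the mutation takes down organogenesis along with infection.

Order primers for about 5 kb instead, covering the 472-bp core plus roughly 2.4 kb upstream and 2.2 kb downstream. Fuse this to both promoter versions. Score root hair infection threads, total nodules and infected nodules separately. Expect better rescue with the intact promoter, and nodules without root hair threads with the mutated one. Test the endogenous site before claiming that infection absolutely requires it.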